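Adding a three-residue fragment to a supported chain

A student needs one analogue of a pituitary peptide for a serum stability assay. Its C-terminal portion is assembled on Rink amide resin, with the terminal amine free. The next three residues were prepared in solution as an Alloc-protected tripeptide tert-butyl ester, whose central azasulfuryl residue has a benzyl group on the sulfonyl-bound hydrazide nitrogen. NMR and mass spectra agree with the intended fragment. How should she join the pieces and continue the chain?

She should free the acid and couple it in the ordinary way.

The deciding feature of any such fragment is what sits on the sulfonyl-bound hydrazide nitrogen. When it is hydrogen, as in azasulfurylglycine, activating the acid can split the fragment and deliver mostly its N-terminal residue to the resin. That case calls for temporary Fmoc protection of the nitrogen. Here the benzyl side chain already occupies the position, so no extra protecting group is needed.

The work proceeds at room temperature.

1. Treat the ester with 1:1 TFA/dichloromethane for 1.5 hours. Evaporate thoroughly so that TFA is not carried into the coupling.
2. Swell the resin in DMF. Add the tripeptide acid, diisopropylcarbodiimide and HOBt, each at 1.25 equivalents relative to the resin amine, and agitate for 18 hours.
3. Drain and wash the resin. Run a Kaiser test for remaining amine, then cleave a few beads and confirm the expected mass by LC-MS, as after any valuable fragment coupling.
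4. Cap unreacted chains with acetic anhydride so that they cannot grow in later cycles.
5. Remove Alloc with 0.2 equivalents of Pd(PPh3)4 and 7 equivalents of dimethylbarbituric acid in 3:2 dichloromethane/DMF. Use two treatments of 2 hours each.
6. Wash with 0.5% sodium diethyldithiocarbamate. This removes residual palladium and is important for the couplings that follow.
7. Add the remaining residues by standard solid-phase synthesis, then cleave and purify the peptide.

The resin requires no alkylation, because the side chain arrives with the fragment. Installing it in solution, as she has done, is the preferred route to a single target and remains suitable if the assay later calls for a larger batch.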